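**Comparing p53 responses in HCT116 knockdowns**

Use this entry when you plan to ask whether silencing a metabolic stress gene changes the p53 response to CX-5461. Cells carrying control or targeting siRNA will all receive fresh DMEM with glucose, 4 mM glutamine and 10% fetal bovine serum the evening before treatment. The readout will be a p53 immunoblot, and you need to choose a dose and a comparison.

1. Treat with the usual 1 µM CX-5461 for 8 hours. This dose fails to lower pre-rRNA or raise p53 in HCT116 cells deprived of glutamine, which is when 10 µM is needed. Every well here contains complete medium with 4 mM glutamine, where 1 µM activates p53, so no dose comparison or added RNA assay is called for.
2. Give each siRNA a matching vehicle well. A knockdown may shift resting p53, and you need to separate that from induction by the drug.
3. Harvest all wells together and at similar density, so that timing and crowding do not distort the comparison.
4. Load equal amounts of protein and blot for p53, the silenced protein and a loading control. Keeping the samples on one membrane lets you compare the bands directly.
5. Divide normalised p53 in each treated well by the value in its vehicle partner. Compare this fold induction between targeting and control siRNAs across independent repeats, and report the difference as the knockdown's effect on the response to 1 µM CX-5461.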